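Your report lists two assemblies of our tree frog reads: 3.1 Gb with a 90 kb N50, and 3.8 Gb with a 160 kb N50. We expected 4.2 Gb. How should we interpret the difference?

The 3.8 Gb assembly is probably the better working draft, but those numbers alone don't establish it. The two represent about 74% and 90% of your expected size. Frog genomes are rich in repeats, and assembly methods differ in how many copies they collapse or discard, so my best bet is that the larger one recovered more repetitive sequence. That would also fit its higher N50. A 10% shortfall is unremarkable for a draft of this kind.

The main alternative is that some of the extra 700 Mb is the same sequence twice. In a heterozygous animal, the two parental versions of a region can assemble separately, inflating the total without adding genes. It is also worth confirming that both totals use the same minimum sequence length, and that both describe contigs, since scaffolding raises N50 and adds gaps that count as length.

The quickest way to decide is to run BUSCO with the tetrapod set on both and map the reads back. If the larger has equal or better completeness, only a few percent duplicated genes and one main depth peak, its extra sequence is probably real. Excess high-depth regions in the smaller would confirm collapsed repeats. If the larger instead has many duplicated genes and a substantial peak at half depth, run purge_dups and compare again. With accurate reads, Merqury gives an independent check that also covers noncoding sequence.

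The 4.2 Gb expectation deserves a look too. Flow cytometry on your species is a good benchmark, whereas a value from a relative could easily be off by more than 10%. Check ploidy as well, because some tree frogs are tetraploid, and purging could then remove real gene copies.

I would proceed with the 3.8 Gb version if it passes those checks, and report NG50 against 4.2 Gb so that both share a denominator. For any gene loss or duplication central to your conclusions, check both assemblies and the underlying reads.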